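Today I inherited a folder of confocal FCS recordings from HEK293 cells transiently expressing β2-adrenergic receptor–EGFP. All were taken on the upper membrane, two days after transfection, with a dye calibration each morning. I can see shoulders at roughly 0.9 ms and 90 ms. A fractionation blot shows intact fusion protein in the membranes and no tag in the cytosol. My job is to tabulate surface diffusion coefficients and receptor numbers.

With no free EGFP, my instinct is to write off 0.9 ms as blinking. But the membrane fraction includes internal membranes, and a focus 2 µm deep sees plenty of those. If receptor moves there, a blinking fit would credit it to the surface.

So my diffusion term will be (1 − f)/(1 + τ/τslow) + f/[(1 + τ/τfast)√(1 + τ/(s²τfast))], where f is the fast share and s is the calibrated focal aspect ratio. I'll multiply by 1/N and a photophysics factor started at 5–10 µs, then add an offset.

Before running the folder, I need fresh cells measured at the usual pinhole diameter and at twice that. A longer τfast means diffusion, and an unchanged one sends me back to photophysics. Lowering the focus into the cell should also raise f while leaving both coefficients alone. I'll compare against an exponential using weighted residuals, since adjusted R² may mislead me.

If this holds, I'll tabulate D = w₀²/(4τslow), using lateral radius w₀, and (1 − f)N surface particles, noting that this assumes equal brightness.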